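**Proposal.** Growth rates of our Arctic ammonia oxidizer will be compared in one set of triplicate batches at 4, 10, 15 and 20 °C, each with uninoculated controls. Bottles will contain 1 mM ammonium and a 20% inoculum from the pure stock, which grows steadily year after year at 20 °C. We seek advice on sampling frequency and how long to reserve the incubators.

**Review.** Small nitrite gains in the cold could be confused with background drift, but the uninoculated controls cover that. The design also ranks temperatures on very few generations, which is risky when cells are warmed beyond what they are known to tolerate. An organism of this type may then race ahead before fading over successive passages, probably from mounting heat damage, and so yield an inflated optimum.

That requires an unsustainably warm treatment, and there is none here. The highest temperature is the one at which the stock already grows indefinitely, so the single set of batches can proceed.

Measure nitrite on day zero, then about twice weekly in the warmer bottles and every two to four weeks in the cold ones. Reserve the cold incubators for at least a year, accepting that the 4 °C bottles may still be unfinished.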